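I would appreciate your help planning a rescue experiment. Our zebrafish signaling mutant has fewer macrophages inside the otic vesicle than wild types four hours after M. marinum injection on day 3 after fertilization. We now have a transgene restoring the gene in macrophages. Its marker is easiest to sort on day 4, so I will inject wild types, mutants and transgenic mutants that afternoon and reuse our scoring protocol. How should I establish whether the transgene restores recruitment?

Extend your scoring region beyond the vesicle wall for these day 4 fish. With that extra day, macrophages enter less readily and accumulate in neighboring tissue. Your old protocol could give low counts in all three lines, obscuring both the defect and any rescue.

1. Run infected and mock-injected wild types first, imaging well beyond the ear. Graph macrophage density by distance from the wall and end your counting band where the two profiles join. Keep this width for every line.
2. Follow a few larvae by time-lapse over hours one to five. The age effect has only been described qualitatively, and no standard width exists, so verify where your cells settle.
3. Tally the interior and band separately, and judge rescue on the combined number.
4. Include mocks for each line and subtract their mean from its infected mean. Ask whether the transgene moves this net value toward wild type, even with a somewhat different band width.

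Alternatively, keep your existing protocol by injecting and imaging on day 3, housing the larvae individually, and identifying carriers the next day.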